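A diabetes researcher would naturally assume that streptozotocin kills only insulin-producing cells, since it enters through their glucose transporter. In cultured mouse pancreatic islets, that holds over a narrow range of doses. Go modestly higher and nearly every cell dies, for reasons still unknown.

Neuroscientists meet a similar limit in time. A protein fragment that dislodges the scaffold AKAP9 from the Golgi serves well in short experiments, but over several days it reduces neuronal survival, and dying neurons look like failures of axon regrowth. Each tool is specific only within a certain exposure, beyond which it destroys the material being studied.

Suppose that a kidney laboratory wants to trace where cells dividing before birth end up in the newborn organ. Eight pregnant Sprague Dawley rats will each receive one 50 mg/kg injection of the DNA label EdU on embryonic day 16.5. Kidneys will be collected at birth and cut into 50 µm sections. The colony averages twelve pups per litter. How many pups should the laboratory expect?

Multiplying eight by twelve applies a figure from untreated animals to ones that must live for days with a foreign compound. Injury can build with both amount and time, so an exposure that passes unnoticed in an afternoon may prove costly in a week.

As with the islets, the dose may lie beyond the useful range. As with the neurons, the wait gives harm time to emerge, because EdU stays in DNA and can damage cells over later divisions. The material at risk is the litter, so 96 pups may well be too high a forecast.

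In rats, even one EdU injection above about 25 mg/kg can reduce litter size at birth, probably through such damage. The evidence is too thin to fix the exact threshold or loss. However, 10 to 25 mg/kg has little effect on litters and still labels neurons clearly. Before ordering extra dams, the laboratory should drop to 25 mg/kg, provisionally expect about 96 pups, and check live births and kidney labelling in the first litters.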